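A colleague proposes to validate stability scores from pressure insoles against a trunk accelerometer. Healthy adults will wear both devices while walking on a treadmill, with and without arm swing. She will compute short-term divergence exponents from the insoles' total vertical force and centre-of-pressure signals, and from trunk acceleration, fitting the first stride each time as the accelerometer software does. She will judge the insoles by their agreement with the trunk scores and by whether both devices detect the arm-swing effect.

She should inspect every signal's divergence curve, out to its plateau, in a few volunteers before adopting the accelerometer's window. Otherwise, poor agreement might simply mean that she has fitted different phases of the curves.

On a treadmill force plate, healthy walkers' vertical force stops rising steeply after about 0.5–0.75 stride, whereas centre of pressure takes 1.5–2 strides sideways and longer fore-aft. My own suspicion is that slow movement along the belt draws out the fore-aft rise. She cannot assume those durations for insoles or trunk sensors.

On her plots she should compare step, stride and 10–90%-of-maximum fits. The last is a practical way to cover each rise, although I would not promise more reproducible scores. Her devices use different units, which offset log curves, so I suggest trying the first crossings of 10% and 90% of the climb from initial value to maximum, and reporting this with the curve length.

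I would approve one stride only if it falls within every rise and small adjustments leave the slopes much the same. Failing that, she should use the 10–90% fit and present agreement and the arm-swing effect under both methods.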